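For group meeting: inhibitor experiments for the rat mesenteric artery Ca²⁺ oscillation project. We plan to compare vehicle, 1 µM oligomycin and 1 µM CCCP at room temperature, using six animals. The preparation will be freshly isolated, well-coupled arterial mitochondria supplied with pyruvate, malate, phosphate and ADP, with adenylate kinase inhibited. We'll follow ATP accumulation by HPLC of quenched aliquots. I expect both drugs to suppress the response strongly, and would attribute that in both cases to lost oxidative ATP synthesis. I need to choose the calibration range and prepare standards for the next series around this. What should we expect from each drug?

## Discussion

These are isolated mitochondria supplied with pyruvate and malate, so glycolysis cannot sustain ATP as it might in an intact artery. Adenylate kinase could make ATP from the added ADP regardless of either drug, but it is inhibited. Most accumulation in vehicle should therefore come from oxidative phosphorylation.

Oligomycin blocks ATP synthase directly, and 1 µM should be ample at ordinary assay protein concentrations. CCCP dissipates the proton gradient that drives the enzyme, and 1 µM is normally effective in isolated mitochondria. Substantial albumin could bind some of it, though nothing described suggests that problem. The drugs should move oxygen consumption differently, but HPLC measures ATP itself, which should accumulate poorly with either. Room temperature slows the rates without changing this logic.

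What else could make ATP? Succinyl-CoA ligase provides some substrate-level phosphorylation, especially while uncoupling keeps the citric acid cycle turning. Its yield is small beside coupled oxidative synthesis, however, and with CCCP the reversed synthase can consume that ATP. Such hydrolysis could push the CCCP trace slightly below the oligomycin trace, but without a large starting ATP pool, lost synthesis remains the main explanation. Any ATP contaminating the ADP would appear as a starting offset, which matters mainly at the bottom of the calibration.

I expect with good confidence that both drugs will strongly suppress ATP accumulation, and attributing this to lost oxidative synthesis is sound. I would go ahead with the six animals and prepare standards in quenched assay buffer, spanning a blank to the ATP concentration expected from complete conversion of the added ADP, adjusted for dilution. Several standards should fall within the lowest few percent of that range, with accumulation measured against the time-zero aliquot.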